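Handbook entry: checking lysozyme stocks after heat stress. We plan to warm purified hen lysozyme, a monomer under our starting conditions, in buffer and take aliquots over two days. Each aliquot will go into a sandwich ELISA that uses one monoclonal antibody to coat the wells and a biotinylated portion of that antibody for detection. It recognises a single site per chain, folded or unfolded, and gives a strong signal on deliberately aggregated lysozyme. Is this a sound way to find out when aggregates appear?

Yes, the plan is sound. Using one conformation-insensitive antibody on both sides can cause trouble when a normally oligomeric protein, such as p53, is measured in plasma. There, controls can read almost as high as patients, possibly because of native oligomers or because anti-mouse antibodies bridge the reagents. These samples contain a purified monomer in buffer, so neither is present.

1. Set aside unheated lysozyme from the same stock. It shows how much signal was there before the stress began.
2. Coat and block the wells as usual. Blocking limits direct sticking of lysozyme to the plastic, which could let a single chain bind the detector.
3. Load buffer blanks and a dilution series of the aggregated reference. These confirm that the reagents work and show the usable range. The reference suits this job because the unknowns are also purified protein in buffer.
4. Load the heated aliquots and the unheated control in duplicate at equal total protein, using at least two dilutions. Monomer competes for capture sites, so unequal loading could distort the comparison.
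5. Incubate, wash and add the biotinylated antibody. A captured monomer has its only site occupied, whereas an aggregate can offer further copies to the detector.
6. Wash, add the streptavidin-enzyme conjugate, wash again and develop all wells for the same time. Equal timing keeps the aliquots comparable.
7. Subtract the blank and express in-range readings relative to the reference. Aggregates differ in their number of accessible sites, so the signal is not an absolute particle count.

Go ahead with the single antibody, and report the first time point that reads reproducibly above the unheated stock as the onset of detectable aggregation.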